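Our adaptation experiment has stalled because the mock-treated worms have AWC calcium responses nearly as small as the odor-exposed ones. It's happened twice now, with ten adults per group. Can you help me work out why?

My best bet is that odor is reaching your mocks and adapting them, though handling could also do it.

- Vapor and carryover spread easily, so use separate sealed plates, tools and incubation boxes, and image mocks first.
- Recent feeding can flatten AWC's odor-removal response, though labs differ. If you treat on food, check mocks after 30 and 60 minutes without it.
- Washes, spins or solvent may suppress both groups, so let worms settle by gravity and minimize solvent.
- Stale odor or contaminated tubing shrinks everyone's responses, so replace both, along with the buffer.

Next time, compare about five worms each: untreated, usual mocks, and mocks prepared in an odor-free room, all held off food equally long. If only the usual mocks respond poorly, it's contamination. If both mock groups do, it's handling. If all three do, check flow with dye, lower the illumination, and then try a fresh thaw.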